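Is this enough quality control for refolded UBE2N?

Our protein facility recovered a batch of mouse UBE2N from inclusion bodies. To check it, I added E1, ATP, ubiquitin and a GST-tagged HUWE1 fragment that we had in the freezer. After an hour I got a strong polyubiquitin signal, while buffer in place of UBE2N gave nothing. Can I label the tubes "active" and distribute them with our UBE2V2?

Not yet. Your blank shows only that the reaction needs something in that preparation. Truncated GST-HUWE1 can give the same pattern with an E2 variant that has no catalytic cysteine. The evidence is slim and the mechanism unknown, but you can check your own system.

Start with a thioester assay, leaving out HUWE1 and UBE2V2: 300 nM E1, 2.5 µM UBE2N, 20 µM ubiquitin, 5 mM ATP and magnesium, for up to ten minutes at room temperature. Run it with and without reductant. You want an upward shift of roughly 8.5 kDa in the unreduced half only.

Then repeat your assay beside an equal amount of identically prepared C87A mutant, verified as folded and unchargeable. Avoid serine, which still accepts ubiquitin. Release the batch if it charges and the mutant gives no smear. If both smear, switch to a compatible RING ligase, which depends on the E2's chemistry.

Do the ligase reactions both with and without UBE2V2, and don't discard the batch before looking for monoubiquitination and free chains, including di-ubiquitin near 17 kDa.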